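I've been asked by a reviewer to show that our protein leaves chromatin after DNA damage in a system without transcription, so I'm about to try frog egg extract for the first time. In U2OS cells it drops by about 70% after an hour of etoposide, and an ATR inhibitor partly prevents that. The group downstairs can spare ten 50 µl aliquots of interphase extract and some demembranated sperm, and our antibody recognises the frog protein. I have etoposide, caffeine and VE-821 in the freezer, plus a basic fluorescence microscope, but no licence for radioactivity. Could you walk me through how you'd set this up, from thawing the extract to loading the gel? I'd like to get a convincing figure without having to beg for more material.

I'd pellet sperm chromatin through sucrose and blot it, spending two aliquots on a pilot and six on three repeats, with two spare. Ask downstairs for the sperm concentration and whether the extract already contains cycloheximide and energy mix.

Thaw two aliquots quickly, pool on ice and, if needed, add 100 µg/ml cycloheximide, 2 mM ATP, 20 mM phosphocreatine and 5 µg/ml creatine kinase. Never vortex or refreeze. Set aside 15 µl as a no-sperm control, which shows whether your protein pellets by itself. Add 3,000 sperm per µl to the rest, divide into 15 µl reactions and incubate at 21 to 23 °C.

At about 30 minutes, fix 1 µl with formaldehyde and Hoechst, and add the drugs or vehicle as soon as you see round nuclei. Etoposide added with the sperm can trap topoisomerase II on decondensing chromatin and stunt the nuclei, so your protein might fail to load and only appear to have left. This varies between labs, so check it in your pilot.

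For the pilot, compare vehicle and 300 µM etoposide at 60 and 90 minutes after sperm addition. Give a fifth reaction etoposide from the start to compare nuclear size and protein binding, and confirm that late addition still induces phospho-Chk1. For the repeats, use the better harvest time with vehicle, etoposide, etoposide plus 10 µM VE-821, VE-821 alone, and etoposide plus 5 mM caffeine as a less selective backup. Use concentrated stocks, premixed into a little extract, to keep DMSO matched and below 1%.

To harvest, save 1 µl as input and dilute the rest in 200 µl of cold 50 mM HEPES-KOH pH 7.5, 100 mM KCl, 2.5 mM MgCl2 and 0.25% Triton X-100, with phosphatase inhibitors. Layer over 200 µl of 30% sucrose in the same buffer and spin at 10,000 g for 5 minutes at 4 °C, ideally in a swinging bucket. Rinse the interface twice before removing the cushion, since cytoplasm is the main contaminant. Boil the nearly invisible pellet in 20 µl of sample buffer and load it all.

Blot for your protein, normalising to histone H3, and check inputs for degradation and phospho-Chk1 (human Ser345 antibodies generally work). If VE-821 leaves phospho-Chk1 intact, raise the dose, as extract often needs more than cells. Your U2OS result would be matched by less protein on chromatin, steady input and partial rescue.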